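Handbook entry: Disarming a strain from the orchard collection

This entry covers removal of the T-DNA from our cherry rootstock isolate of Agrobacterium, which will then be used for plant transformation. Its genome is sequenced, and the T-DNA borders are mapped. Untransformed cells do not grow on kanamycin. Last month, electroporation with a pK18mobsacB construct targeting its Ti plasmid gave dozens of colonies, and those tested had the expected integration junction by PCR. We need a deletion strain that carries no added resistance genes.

Use conventional two-step exchange with pK18mobsacB. This non-replicating donor fails in strains where it is lost before a first crossover occurs, and those strains call for a replicating donor with separate cassette and backbone markers. The cherry isolate already gives PCR-verified integrants, so that design would only add cloning, an excision step, and an FRT scar.

1. Clone two arms of about 1 kb, taken from beyond the outermost T-DNA borders, and join them directly. With nothing between the arms, the deletion will be unmarked.
2. Electroporate, allow recovery, and plate on kanamycin at 28°C for about three days. Plate untransformed cells alongside to show that this batch of plates is selective.
3. Restreak several colonies and confirm integration by junction PCR. Only a true integrant can go on to yield the deletion.
4. Grow a few confirmed integrants separately overnight in liquid without antibiotics. This allows cells that have looped out the vector by a second crossover to accumulate.
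5. Spread dilutions on medium containing 10% sucrose, which selects against cells that still express sacB.
6. Patch survivors onto plates with and without kanamycin, and keep the sensitive ones. Resistant survivors still carry the vector, often with sacB inactivated.
7. Test a few dozen by PCR with primers outside both arms. The second crossover can either restore the parental sequence or leave the deletion, so growth on sucrose cannot identify the mutant. Keep clones that give the short deletion product and no product with primers inside the T-DNA.
8. Sequence the genome to confirm the junction and show that the remainder of the Ti plasmid is intact.
9. Check that galls no longer form, with the parent as a positive control. Test DNA delivery separately with a reporter, because a strain that had lost the ability to transfer DNA would also produce no galls.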